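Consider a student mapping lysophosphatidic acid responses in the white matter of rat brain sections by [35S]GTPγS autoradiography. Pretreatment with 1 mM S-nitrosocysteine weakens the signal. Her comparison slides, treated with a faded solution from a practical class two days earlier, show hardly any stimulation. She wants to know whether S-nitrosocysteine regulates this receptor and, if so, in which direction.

A decomposed donor is not necessarily inert. Aged S-nitrosocysteine can nearly extinguish receptor-stimulated binding, so using it as the baseline can make inhibition look like enhancement. Because this behavior is only qualitatively documented, each stock needs testing. Compare it with untreated and pH-matched vehicle sections across several receptors, including adenosine A1, which fresh donor scarcely alters. Uniform loss disqualifies it as a control. Judge fresh donor against untreated tissue, subtracting each treatment's own basal binding. Then establish specificity by reversing the effect with 1 mM glutathione during labeling and reproducing it with another fresh S-nitrosothiol.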